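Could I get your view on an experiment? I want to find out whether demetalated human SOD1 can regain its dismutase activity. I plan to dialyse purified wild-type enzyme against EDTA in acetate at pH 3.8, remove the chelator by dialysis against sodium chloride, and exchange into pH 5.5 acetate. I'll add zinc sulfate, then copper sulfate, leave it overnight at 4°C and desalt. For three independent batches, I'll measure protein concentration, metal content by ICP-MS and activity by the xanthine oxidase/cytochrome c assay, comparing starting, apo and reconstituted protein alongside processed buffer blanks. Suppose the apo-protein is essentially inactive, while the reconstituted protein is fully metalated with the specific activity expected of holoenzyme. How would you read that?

The main way this result could mislead is if something other than correctly metalated SOD1 suppressed cytochrome c reduction. Free copper can dismute superoxide and inhibit xanthine oxidase, and buffer blanks would miss copper carried through desalting on the protein surface. However, the usual assay buffer contains EDTA, which largely silences loose copper. Adventitious metal would also have to reproduce both the expected stoichiometry and the very high specific activity of holoenzyme, which would be an unlikely coincidence.

A related concern is that ICP-MS counts metals without locating them, so copper could occupy some zinc sites. Adding zinc first at pH 5.5 favours correct placement, and extensive misplacement would be hard to reconcile with roughly one copper and one zinc per subunit together with full activity. EDTA can also cling to SOD1 and intercept added metal, but the sodium chloride dialysis addresses this, and carryover would tend to prevent recovery rather than imitate it.

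Surviving holoenzyme cannot reasonably explain the result, because the apo sample is essentially inactive and its metal content is measured directly. Damaged protein could precipitate and be lost, so the specific activity describes the recovered material rather than the overall yield, but that still answers the question. Since no reductant is used, the intrasubunit disulfide should remain intact, and the copper chaperone should not be needed. The conclusion therefore concerns demetalated mature enzyme rather than maturation inside cells.

The result would be strong evidence that demetalated wild-type human SOD1 regains essentially full dismutase activity when zinc and copper are restored under these conditions. The risk of an artefact producing the whole pattern appears low, and the experiment should go ahead as planned.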